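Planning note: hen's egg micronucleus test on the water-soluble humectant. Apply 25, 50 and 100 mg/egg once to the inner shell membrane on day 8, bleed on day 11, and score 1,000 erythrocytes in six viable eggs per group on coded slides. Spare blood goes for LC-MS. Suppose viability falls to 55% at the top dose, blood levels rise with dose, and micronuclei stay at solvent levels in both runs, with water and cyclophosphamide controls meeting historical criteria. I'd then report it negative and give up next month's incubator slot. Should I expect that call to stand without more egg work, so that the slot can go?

A negative micronucleus result is most vulnerable when the substance may never have reached the dividing cells. Here the humectant is water-soluble and its blood concentration rises with dose, which demonstrates systemic exposure in the compartment being scored. Failure to cross the shell membrane is therefore not a credible objection.

The dose range is also defensible. A dose of 100 mg per egg is the usual ceiling for this assay, and viability of 55% shows that there is little room to go higher anyway. Nor is that toxicity so severe as to invalidate the group, since it remains above the customary 40% viability floor and six viable eggs are scored. Some deaths could reflect osmotic stress from a humectant, but the evidence for exposure rests on LC-MS, so their cause need not be settled. Toxicity might slow erythrocyte production and conceal damage at the top dose, yet the two lower doses, at twofold spacing, show no increase either.

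A single application on day 8 with sampling on day 11 is the standard schedule. The embryo is metabolically active over that period, and its immature spleen does not efficiently remove micronucleated cells, so early damage should remain visible. The cyclophosphamide response shows that these eggs could activate a promutagen and that the scoring could detect the result. Water controls within historical limits exclude an inflated baseline, coded slides guard against scorer bias, and agreement between two runs makes a chance miss of a substantial effect unlikely. There is no borderline increase or discordant run for a third experiment to resolve.

If the results come out as you describe, you should expect the call to stand without further egg work. Report the humectant as negative in this assay up to 100 mg per egg, with systemic exposure demonstrated, and give up the incubator slot.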